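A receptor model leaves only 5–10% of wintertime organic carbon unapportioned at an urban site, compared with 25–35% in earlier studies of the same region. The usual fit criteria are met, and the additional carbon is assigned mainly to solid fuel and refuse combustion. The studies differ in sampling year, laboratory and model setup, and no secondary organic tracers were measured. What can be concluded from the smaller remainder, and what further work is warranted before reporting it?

You can conclude only that this setup assigns more carbon. The remainder is calculated by difference, so an overestimated source shrinks it, even in an acceptable fit. Combustion profiles may be absorbing secondary or missing primary carbon, although a real change between years is possible.

Before reporting, I would do the following:

- Run your data through the earlier setup, and their data through yours. A remainder that follows the setup is methodological.
- Swap solid fuel and refuse profiles, omit PAHs, and check whether levoglucosan, picene or triphenylbenzene is overpredicted.
- If natural gas or LPG is burned locally, include it and compare runs without it. It adds little OC, but omitting it can inflate refuse and coal to cover its PAHs, shrinking the remainder.
- Compare OC protocols, blanks and marker calibrations between laboratories.
- Measure secondary tracers on archived filters, or roughly estimate secondary carbon from water-soluble OC corrected for biomass burning.

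Report the range across plausible runs, and call the remainder "unapportioned", since it does not measure secondary carbon.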